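A repair template matching DNA five kilobases from a cut can still edit about half the surviving Plasmodium knowlesi parasites, given long matching arms. Rules from other organisms predict far fewer, probably because those organisms can rejoin broken ends without a template.

Clear agar beside swimming Bradyrhizobium colonies also defies prediction, holding far more cells than broth-based reasoning allows. Possibly the agar hides them and some swim ahead. In each case, the estimate retains assumptions from the setting that produced it.

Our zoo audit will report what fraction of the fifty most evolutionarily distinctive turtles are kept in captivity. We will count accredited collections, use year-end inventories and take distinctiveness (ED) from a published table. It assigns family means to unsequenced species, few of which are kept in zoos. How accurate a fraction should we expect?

Our imported assumption is that unsequenced turtles resemble sequenced ones, which probably fails for some. Unlike the two underestimates above, family means can run roughly 40% high. If that lifts species absent from zoos into the fifty, we will understate coverage. Findings differ from lab to lab, so test for this before pooling imputed and tree-derived scores.

1. Label every score by origin.
2. Fix the best dated molecular topology, constrain missing species to genus or family, and sample complete trees.
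3. Calculate ED on each with picante::evol.distinct, using type = "fair.proportion".
4. Plot old against new scores by origin. Tree-derived values should lie near the 1:1 line.
5. Rank by median ED and report zoo coverage for the revised fifty.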